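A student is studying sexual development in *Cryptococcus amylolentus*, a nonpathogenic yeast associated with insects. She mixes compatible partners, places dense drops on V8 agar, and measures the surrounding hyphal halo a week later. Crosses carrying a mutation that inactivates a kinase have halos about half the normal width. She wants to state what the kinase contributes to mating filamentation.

The only measurement comes late, from the rim of a crowded colony. Halo width is roughly extension speed multiplied by time spent extending, or W = v × (stop time − start time). Removing a repressor can advance the start, but if the response also ends much sooner, W shrinks. Removing an activator can shrink W too, so width cannot distinguish them.

She therefore needs the start time itself, plus a count made away from the rim. To get both, she should spread diluted, equal mixtures of partners over thin V8 films on slides, matching cell numbers and lighting and preventing drying. She should look first while wild type has almost no hyphae, then twice more. In equally sparse interior fields, she calculates F = filaments ÷ microcolonies. An earlier start with higher F indicates repression, whereas a later start with lower F supports promotion.

The reversal is known from one *C. neoformans* regulator, its cause is unproven, and other labs' findings vary. She should recalibrate that species' schedule of 8, 18 and 44 hours and check whether early pheromone transcripts agree.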